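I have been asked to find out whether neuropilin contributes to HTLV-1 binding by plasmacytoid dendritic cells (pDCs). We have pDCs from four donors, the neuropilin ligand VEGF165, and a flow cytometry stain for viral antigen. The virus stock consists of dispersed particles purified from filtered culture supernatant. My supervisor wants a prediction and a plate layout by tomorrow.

My first thought is that VEGF165 should lower binding. Is there any reason to distrust that? Competition can fail when virions sit in the matrix on an infected cell, probably because they are shielded there. A long, multivalent competitor such as heparin may even help that matrix stick to a pDC. But my stock consists of dispersed, purified particles, so there is no matrix to shield them or to form a bridge. The ordinary competition assay is right, and I predict less binding.

I will split each donor's pDCs between vehicle and a VEGF165 dilution series, preincubate them, and add the same amount of virus to each well. After binding in the cold to limit uptake, I will wash, fix and stain. Wells without virus will give the background, and the envelope's receptor-binding domain will be my inhibition control.

Within each donor, percent inhibition is 100 × [1 − (treated − background) / (vehicle − background)]. If the signal falls with dose while viability holds, I will report that as support for neuropilin contributing to free-virion binding.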